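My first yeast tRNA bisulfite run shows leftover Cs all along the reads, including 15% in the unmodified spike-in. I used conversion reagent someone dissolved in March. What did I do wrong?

The old reagent is the likely culprit. Dissolved bisulfite oxidises in air and loses activity, which leaves Cs throughout the reads and in the spike-in, just as you saw. Rerun from untreated RNA, because 15% background is too high for reliable calls.

Dissolve fresh reagent on the day, or use an unopened kit such as Zymo's EZ RNA Methylation kit. Start with about 200 to 500 ng of clean, DNase-treated RNA and follow the kit programme with a heated lid. Complete the full desulphonation step, but don't extend it, since alkali degrades RNA.

Before making libraries, test one sample plus the spike-in by RT-PCR and Sanger sequencing, with old and fresh reagent side by side if you can. The spike-in's C peaks should disappear with fresh reagent, and the final libraries should show about 99% conversion or better. Position 49 of tRNA-Phe is a handy positive control in budding yeast and should stay mostly C.

If fresh reagent still leaves Cs in runs within stems, the RNA is staying folded. Lower the input and try three cycles of 70 °C for 5 minutes and 60 °C for 45 minutes, accepting some loss of yield. If they remain evenly scattered, check the reagent volumes and desulphonation buffer.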